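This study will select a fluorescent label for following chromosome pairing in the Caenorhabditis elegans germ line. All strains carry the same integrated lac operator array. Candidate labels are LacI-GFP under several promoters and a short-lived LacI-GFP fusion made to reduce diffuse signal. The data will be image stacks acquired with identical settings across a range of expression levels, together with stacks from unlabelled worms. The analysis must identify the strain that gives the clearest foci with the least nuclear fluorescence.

Variants will be analysed separately, because free concentration alone does not determine occupancy. Degradation of bound protein adds to dissociation, giving Kd,app = (koff + kdeg)/kon, so ranking strains by low background could favour a mostly empty array.

After autofluorescence correction, we will integrate each background-subtracted focus and a surrounding nuclear ring. The primary comparison will be focus intensity at matched ring intensity below saturation. This ratio will be measured rather than derived from half-life, since evidence for a roughly tenfold penalty is limited to one yeast degron, which may also interfere directly.

The plateau in focus intensity will be taken as N molecules, two per operator. Free concentration will be C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number). We will fit focus/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) with n free, reporting only an upper bound if all nuclei are saturated. Incomplete occupancy at the plateau would inflate this estimate.

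Unless the short-lived fusion performs equally well at matched background, we will select stable protein under the weakest promoter that approaches saturation.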